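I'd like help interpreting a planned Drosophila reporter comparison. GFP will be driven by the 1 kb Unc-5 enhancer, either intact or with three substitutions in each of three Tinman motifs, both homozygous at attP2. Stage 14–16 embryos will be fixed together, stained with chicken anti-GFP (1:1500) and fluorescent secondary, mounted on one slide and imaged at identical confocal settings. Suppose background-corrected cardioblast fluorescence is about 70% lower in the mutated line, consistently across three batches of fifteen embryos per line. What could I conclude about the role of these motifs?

I'll start at the DNA and follow the signal outward. Both reporters sit at attP2 in two copies, so position and dosage are matched. The enhancer drives the same GFP transcript and protein in each line, which leaves no evident reason for different translation, folding or degradation. GFP persists, so what I see at stages 14–16 reflects accumulated expression over the preceding hours.

That protein must then be retained by fixation, reached by antibodies and detected. Some will be lost or masked, and some light will be lost with depth. Could the mutated line simply be dimmer everywhere? It would need a roughly threefold disadvantage, repeated in all three batches. With shared fixation, the same staining conditions, one slide and identical settings, I can't see a plausible technical source that large. A generally defective transgene is possible but unlikely with matched constructs at one landing site. Any non-cardiac expression that stays bright would be a useful additional check, though the conclusion doesn't depend on finding some. Background subtraction and antibody amplification may affect the exact percentage, but should not manufacture the difference.

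My remaining question is what the substitutions actually disrupt. They could remove an overlapping site for another factor or create a repressor site. Since the changes target three separate Tinman motifs and Tinman is a cardioblast activator, lost Tinman input is the simplest explanation, although fluorescence alone doesn't identify the bound protein.

I would conclude that these motifs are collectively required for full activity of this Unc-5 enhancer in cardioblasts, supporting direct activation by Tinman. The remaining 30% or so suggests other inputs or residual binding. The comparison doesn't show that each motif is individually necessary or that the native gene depends on them equally, which would take single-motif mutants and editing of the endogenous locus, respectively.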